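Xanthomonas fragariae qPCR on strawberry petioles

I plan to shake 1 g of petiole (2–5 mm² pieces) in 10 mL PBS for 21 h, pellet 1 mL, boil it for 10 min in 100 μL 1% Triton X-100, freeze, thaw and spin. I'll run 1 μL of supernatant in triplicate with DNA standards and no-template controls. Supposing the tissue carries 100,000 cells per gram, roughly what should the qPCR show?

Picture a bacterium in one of your petiole pieces. It sits in a vessel or intercellular space, only a millimetre or so from a cut surface, and has 21 hours of shaking in which to wash out. Some neighbours will remain trapped in slime, but those released meet a mild buffer. They are unlikely to multiply much, and even dead ones will pellet with their DNA if they stay intact. Hot Triton then opens these Gram-negative cells well, and a short amplicon tolerates the boiling and freezing.

Could skipping grinding and purification lose the signal? Complete recovery gives 10,000 cells per mL of soak, 100 per μL of lysate, and thus 100 genomes per reaction. You would need to lose over roughly 95% before detection became erratic, whereas a loss of up to severalfold is more likely. Plant inhibitors could add a delay, but you discard most with the soak liquid and use only 1 μL of lysate.

You should see all three wells positive, at roughly tens to 100 genome equivalents each, with negative no-template controls. That means a Cq of roughly 30 to 34, depending on your standards. Multiply genomes per reaction by 1,000 to estimate recovered cells per gram.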